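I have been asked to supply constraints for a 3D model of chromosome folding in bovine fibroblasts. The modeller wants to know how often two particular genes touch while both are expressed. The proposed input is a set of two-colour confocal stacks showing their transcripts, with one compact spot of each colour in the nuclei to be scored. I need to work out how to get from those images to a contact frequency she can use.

Ordinarily I would threshold the distance between the two spots and send her the fraction in contact. The flaw is that her model would treat RNA coordinates as chromosome coordinates. Compactness doesn't justify that. In fetal pig muscle, only about a quarter of single H19 spots adjoin either locus. If one of my transcripts is similarly displaced, she could bend a chromosome to fit contacts that never occur.

So I need sequential RNA–DNA FISH for each gene in these fibroblasts. I'll score 50–100 nuclei, measuring in 3D from spot centre to nearest allele centre, with 1 µm as a working boundary. I'll also run an RNase control and a transcript known to stay at its gene. Each candidate must lose its spots with RNase and adjoin its locus about as often as that reference.

Snapping distant spots onto the closest allele won't help, as it need not be their source.

If both pass, I'll calculate contacts between the tagged DNA signals. Until they do, I'll label the table as RNA proximity and keep it out of the model.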